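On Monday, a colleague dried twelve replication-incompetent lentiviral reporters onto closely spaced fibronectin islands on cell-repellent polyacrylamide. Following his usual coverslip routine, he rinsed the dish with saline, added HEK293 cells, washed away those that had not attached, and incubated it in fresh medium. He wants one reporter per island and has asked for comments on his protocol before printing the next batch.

Both washes send liquid across freshly printed islands, and each can increase cross-contamination. Left undisturbed, dried vector appears to stay largely in place, whereas rinsing may sweep vector or cells onto neighbours. Next time, he should seed gently onto the unrinsed array, leave it still for 30 minutes at room temperature, and incubate it in the same medium. The repellent gel already confines growth. The evidence is only qualitative, so he can check by comparing the fluorescent fraction of cells on vector-free islands in rinsed and unrinsed dishes printed together.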